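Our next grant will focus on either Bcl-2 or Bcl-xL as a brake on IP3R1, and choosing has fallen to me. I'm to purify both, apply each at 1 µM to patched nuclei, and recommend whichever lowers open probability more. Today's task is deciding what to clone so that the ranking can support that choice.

Ordinarily I'd trim both membrane anchors for easy purification, but that would hand Bcl-2 the win. Purified anchorless Bcl-2 inhibits, whereas anchorless Bcl-xL, though folded and stable, does nothing detectable at a dose where its full-length form works.

I'll check by intact mass that production hasn't clipped the tail, then confirm that my Bcl-xL suppresses Bax-driven dye release from liposomes. Truncations will be comparisons only, tested at higher doses before I call any inactive. I'm cloning full-length proteins and basing the recommendation on those.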